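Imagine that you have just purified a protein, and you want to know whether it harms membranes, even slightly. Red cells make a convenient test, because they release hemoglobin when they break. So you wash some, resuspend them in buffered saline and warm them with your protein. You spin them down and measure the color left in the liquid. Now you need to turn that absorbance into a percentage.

Set your zero with an inert protein, such as bovine serum albumin, at matching molarity in the same buffer. Subtract its absorbance from both your sample and a fully lysed control, divide the first difference by the second, and multiply by one hundred. Why bother? Because washed cells can burst in saline alone, and simply having protein present can spare them. Your protein might rescue some cells while destroying others. Against saline, those effects can cancel, so a sample that looks just like your buffer well may still be hemolytic.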